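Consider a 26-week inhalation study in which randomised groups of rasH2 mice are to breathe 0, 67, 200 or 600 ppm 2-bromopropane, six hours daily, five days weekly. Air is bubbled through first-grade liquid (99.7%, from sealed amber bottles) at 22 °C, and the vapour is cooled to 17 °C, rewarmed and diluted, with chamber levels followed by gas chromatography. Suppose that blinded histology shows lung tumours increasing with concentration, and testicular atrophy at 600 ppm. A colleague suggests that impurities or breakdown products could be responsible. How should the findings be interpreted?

Let's put a number on the suggestion. Anything travelling with the test vapour rises with dose and is absent from control air, so neither the controls nor the dose response excludes it. But the liquid contains only 0.3% other material. If that evaporates in proportion, we get roughly 2 ppm of total impurities at 600 ppm, and 0.2 ppm at the lowest exposure. Bubbling could briefly enrich a more volatile impurity, but the supply is limited by that same 0.3%, while heavier ones tend to stay in the reservoir or condense at 17 °C. Likely contaminants, such as 1-bromopropane, isopropanol or propene, would need far higher concentrations to explain these lesions. We would have to invoke an unidentified compound hundreds of times more potent than the main one.

Next we ask whether the liquid changes with use. It can slowly yield propene, isopropanol and hydrogen bromide, but sealed amber bottles limit light and moisture, and bubbling at 22 °C followed by cooling and rewarming is very mild treatment. Chamber chromatography could miss hydrogen bromide, but it would show a substantial loss of parent compound or sizeable new organic peaks. Traces of the acid would mainly irritate the nose, which fits poorly with lung tumours and testicular atrophy. Meanwhile, 2-bromopropane is itself an alkylating agent and an established germ-cell toxicant, so we already have a good explanation for both findings.

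We should therefore attribute the concentration-related lung tumours and the testicular atrophy at 600 ppm to 2-bromopropane. Impurities and breakdown products are too scarce to be a credible alternative. The result is evidence of carcinogenicity in this tumour-prone strain and of testicular toxicity, although it does not directly give the size of the human risk.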